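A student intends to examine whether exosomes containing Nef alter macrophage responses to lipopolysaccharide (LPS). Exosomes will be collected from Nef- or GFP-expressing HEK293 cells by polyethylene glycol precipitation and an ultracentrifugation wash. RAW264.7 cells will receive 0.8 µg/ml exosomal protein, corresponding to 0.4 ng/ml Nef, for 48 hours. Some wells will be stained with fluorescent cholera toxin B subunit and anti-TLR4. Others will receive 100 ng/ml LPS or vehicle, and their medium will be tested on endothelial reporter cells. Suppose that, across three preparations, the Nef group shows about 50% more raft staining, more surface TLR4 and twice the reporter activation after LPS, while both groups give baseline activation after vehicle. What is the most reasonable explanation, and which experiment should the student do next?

One possibility to weigh is toxicity, since dying macrophages can stain abnormally and release factors that activate endothelium. However, enough death to double the response should also raise activation after vehicle, and it doesn't. The dose is low, and the GFP preparation shares any residual polyethylene glycol. Death occurring only after LPS remains possible but would not explain the earlier membrane changes, and a viability stain would readily check it.

LPS carried over in the medium could also stimulate the reporter directly. Both groups receive the same amount, though, so this should mainly add a shared background rather than create a twofold difference.

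The most reasonable explanation is that Nef exosomes prime the macrophages by increasing cholesterol-rich rafts and surface TLR4, probably by impairing ABCA1-mediated cholesterol efflux. Your student's data would show priming, but not yet that the rafts cause it.

I would next have the student treat exosome-exposed cells briefly with methyl-β-cyclodextrin, titrated to return raft staining to the GFP level without harming viability, then wash and challenge with LPS. Include both exosome groups and a cholesterol add-back, and measure surface TLR4, secreted TNF and reporter activation. If the Nef excess disappears and returns with cholesterol, that supports the raft mechanism.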